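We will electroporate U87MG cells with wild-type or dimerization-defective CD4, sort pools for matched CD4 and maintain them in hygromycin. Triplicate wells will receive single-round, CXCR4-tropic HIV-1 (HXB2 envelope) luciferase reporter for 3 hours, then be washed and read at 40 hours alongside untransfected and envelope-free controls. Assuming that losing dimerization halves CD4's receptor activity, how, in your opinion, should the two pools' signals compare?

I'll count what an HXB2 virion needs for entry: CD4 to bind, and then CXCR4 to trigger fusion. Sorted transfectants might carry roughly tens of thousands of CD4 molecules per cell or more. Halving their activity could halve the signal, provided CD4 engagement is the limiting step.

My first thought is that separately sorted and selected pools might end up with different amounts of CXCR4. A twofold difference in a limiting coreceptor could mimic or cancel the expected effect. But how much is there to begin with? U87MG cells have essentially no functional surface CXCR4 or CCR5 for HIV entry. That is why U87-CD4 cells serve as the negative background in coreceptor typing, with each coreceptor added separately. Nothing in this plan supplies CXCR4, so drift between the pools matters far less than its absence from both.

That puts plentiful CD4 beside almost no coreceptor. Virus can attach during the three hours, but will hardly fuse, and forty hours of expression cannot produce luciferase from genomes that never entered. A permissive line might give roughly a hundred to a thousand times background, where a halving is easy to see. Here I would be halving something close to zero. The untransfected and envelope-free controls would look properly negative, but neither shows that the cells can support entry.

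I expect both pools to read at or near those controls, with no interpretable twofold difference, even if the mutant really is half as active. I would put both CD4 constructs into one established CXCR4-expressing, CD4-negative U87 population, using compatible selection markers, and match the pools for both surface proteins. I would then confirm that wild-type CD4 gives a strong, AMD3100-sensitive signal. With virus in the linear range and CD4 low enough to be limiting, the mutant should then give about half the background-subtracted wild-type signal.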